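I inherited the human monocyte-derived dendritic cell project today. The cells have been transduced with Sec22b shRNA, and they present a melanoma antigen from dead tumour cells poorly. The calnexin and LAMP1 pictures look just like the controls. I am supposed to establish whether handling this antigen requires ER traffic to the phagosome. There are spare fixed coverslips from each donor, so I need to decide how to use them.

Sec22b knockdown can almost erase IRAP/syntaxin 6 storage endosomes without disturbing ER or lysosome staining. Since losing the peptidase IRAP is enough to speed phagosome maturation and weaken cross-presentation, I can't blame ER traffic yet. I'll stain the spares for Sec22b, IRAP and syntaxin 6, image at matched, unsaturated settings, and plot both markers against each cell's remaining Sec22b. If they fall together, I have a competing explanation, though no proof of cause. Normal levels would argue against it. The evidence comes from one unrescued hairpin in mouse cells, so I'll check every donor.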